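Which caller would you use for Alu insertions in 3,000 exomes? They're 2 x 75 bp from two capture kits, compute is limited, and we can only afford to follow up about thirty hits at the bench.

I'd use SCRAMble. It is light on compute and works from soft-clipped reads, which suits exomes because short fragments give few discordant pairs and capture often recovers only one junction.

1. Pilot about 50 samples per kit to measure runtime and recovery of known common insertions. Existing BWA-MEM alignments are fine if soft clips were retained.
2. Start with the defaults, including five reads per cluster. Reads of 75 bp leave short clips, so try three if known insertions are being missed.
3. Merge calls within about 20 bp across samples, and compare frequencies within each kit where coverage is adequate. An uncovered site is missing data.
4. Assuming you want rare, gene-disrupting events, remove common gnomAD and 1000 Genomes insertions, then prioritise coding exons and splice sites in relevant genes. Drop calls within about 200 bp of RepeatMasker 7SLRNA annotations, which an Alu-only mask misses. Alu derives from 7SL, so these loci can mimic insertions and waste bench slots.
5. Review the best hundred or so in IGV for a sharp breakpoint, Alu sequence or a poly(A) tail, and ideally a target site duplication. Look harder at calls beside reference Alus, where short clips may mislead.
6. Run MELT in exome mode on just those carriers. Agreement raises a call's priority, but a miss shouldn't veto convincing reads.

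Test the best 25 by flanking PCR and Sanger sequencing, saving five slots for known positives and borderline calls. Rare coding insertions are scarce, so you may not fill the list.

If you mainly need genotypes for association testing, use MELT throughout and accept the extra compute.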